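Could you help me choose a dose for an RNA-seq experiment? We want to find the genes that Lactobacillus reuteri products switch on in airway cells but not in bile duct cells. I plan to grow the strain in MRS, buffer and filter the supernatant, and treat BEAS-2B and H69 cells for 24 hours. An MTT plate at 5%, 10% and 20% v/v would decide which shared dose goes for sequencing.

MRS alone halves the BEAS-2B MTT signal at about 3% in 24 hours, so all three doses would give you RNA from broth-injured cells. H69 needs tenfold more, which I suspect reflects better enzymatic and antioxidant defences. Titrate uninoculated, pH-matched MRS on both lines, twofold from 40% to below 0.1%, with untreated wells and cell-free blanks. Find the highest dose leaving both about 90% of their untreated signal. Pairing supernatant with broth from 4% down to 0.0625% may reveal usable activity. Sequence only at or below that shared ceiling, against matched broth.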